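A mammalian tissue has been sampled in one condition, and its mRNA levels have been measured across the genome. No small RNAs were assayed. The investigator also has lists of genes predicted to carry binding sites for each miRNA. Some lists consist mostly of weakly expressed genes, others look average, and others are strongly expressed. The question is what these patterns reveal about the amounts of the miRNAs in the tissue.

Start with a simple model of a transcript made at rate s and degraded at rate d. A miRNA adds a decay rate k, which cannot be negative. At steady state, expression is s/(d + k), so

log expression = log(s/d) − log(1 + k/d).

Averaging over a family's targets and subtracting the background gives

shift = B − R,

where R is the family's average repression and B is how far those genes would sit from the background without it.

An abundant miRNA can make R large and pull the shift below zero. As abundance falls, however, R approaches zero and stops changing. A scarce miRNA and an absent one both leave a shift of about B. Among such families, the genes determine which sets look raised, and a single profile does not measure B separately.

The model is only a plausible explanation, but it matches practice: miRNAs with raised targets are not detectably scarcer than those with unshifted targets, although small differences remain possible. Raised sets tend to have longer, GC-poorer 3′UTRs, which may contribute to B. The procedure therefore looks only downward.

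1. Keep present genes, or those above the median signal, to limit noise.
2. Take conserved seed-match predictions and merge miRNAs by seed, since they share targets.
3. Require more than 50 expressed targets, so that individual genes matter less.
4. Use all expressed predicted targets as a comparable background.
5. Test for lowering with one-sided Wilcoxon and Welch tests on log expression, at p < 0.1.
6. Divide each family's target count below the background median by its count above, and take about as many top ratios as the tests select.
7. Shortlist families with two or more votes. Label all others "no detected repression".
8. Repeat with random sets and an independent profile, and compare 3′UTR properties across groups.

Expect modest agreement with measured abundance, because B can also be negative and purely translational repression never enters R.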